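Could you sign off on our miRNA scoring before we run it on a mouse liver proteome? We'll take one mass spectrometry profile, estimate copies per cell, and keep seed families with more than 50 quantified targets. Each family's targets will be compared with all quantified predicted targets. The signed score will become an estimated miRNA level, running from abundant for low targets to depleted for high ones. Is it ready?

The step I'd question is turning a difference between unrelated sets of molecules into a continuous estimate of their regulator. A brake can only be released so far. After that, less of it makes no difference, and one set may exceed another simply through how its members are made and degraded.

For you, the brake is the miRNA, and the sets are proteins with their own translation rates and lifetimes. A family that happens to target plentiful, stable proteins could be called depleted while being no rarer than one scoring zero.

Single mammalian mRNA profiles have this limit. Lowered targets suggest an abundant miRNA, but raised targets don't indicate a detectably scarcer one than unshifted targets do, probably because many unshifted families already repress too little to see. Raised sets also tend towards long, GC-poor 3′UTRs, which may contribute. Whether proteomes behave likewise is something to test.

Change the output before running it. Test one-sidedly for lowered targets, and give every other family the same label, "no detected repression". Compare 3′UTR length and GC content among lowered, unshifted and raised sets. Then measure miRNAs from all three by RT-PCR in that liver, and restore the "depleted" label only if the raised group proves scarcer than the unshifted group.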